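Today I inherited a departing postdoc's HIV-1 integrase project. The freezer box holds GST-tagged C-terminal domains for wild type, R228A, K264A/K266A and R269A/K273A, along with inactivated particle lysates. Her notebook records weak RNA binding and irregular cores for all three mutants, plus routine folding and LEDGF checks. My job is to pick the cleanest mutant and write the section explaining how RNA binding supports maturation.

What would make one clean? It would have to keep the other partners of that surface. INI1/SMARCB1 depends on the same residues as RNA, and nothing in her notebook tests it. LEDGF gives me no reassurance, since even W235E keeps LEDGF while losing nearly all INI1 binding.

My priority is therefore a paired Alpha experiment with biotinylated TAR and His-SUMO-INI1 183–304. I'll titrate wild type to find subsaturating conditions and hold NaCl around 100 mM. For each partner I'll divide the blank-corrected mutant signal by the blank-corrected wild-type signal. W235F will show what keeping both looks like, and W235E what losing both looks like.

Full-length pull-downs come next, especially for K264A/K266A, whose INI1 defect rests on isolated-domain evidence. I can also blot equal particle amounts for INI1, expecting R228A to lack it.

I'll call a mutant clean only if RNA binding drops while INI1 matches wild type and W235F within replicate variation. Probably none will pass. My section would then say that this surface supports maturation, with the responsible partner unresolved.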